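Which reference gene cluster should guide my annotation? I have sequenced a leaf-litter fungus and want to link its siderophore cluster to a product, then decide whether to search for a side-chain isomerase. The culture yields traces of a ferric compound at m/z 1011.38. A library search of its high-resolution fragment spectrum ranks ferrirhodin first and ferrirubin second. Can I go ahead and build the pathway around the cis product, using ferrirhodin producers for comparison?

Take the iron out and record a new spectrum before choosing any genes. The ferric isomers fragment too similarly for that ranking to establish geometry, so your isomerase search could rest on the wrong product.

Warm a trial portion with excess 8-hydroxyquinoline (60 °C, 30 minutes), wash five times with chloroform, and desalt the aqueous phase on C18. Isolate the protonated ligand at m/z 958.47 and apply about 35% normalized collision energy in an ion trap, checking neighboring energies too.

Ferrirhodin producers are the appropriate comparison if you see mainly 846.42, 734.37 and 622.32. These consecutive anhydromevalonyl losses, each 112.052 Da, mark the cis form. Switch to ferrirubin producers if you get a crowded spectrum with intense 828.399, accompanied by 716.35. The 828.399 ion marks trans and arises when internal hydroxyornithine (130.074 Da) departs while all three acyl groups stay.

A weak 828 alone settles nothing, since cis yields 828.410 through acyl and water loss. Resolving power near 100,000 distinguishes them.

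Label the product as assigned by MS/MS. The supporting evidence is narrow and excludes mixed cis/trans molecules, so check an in-between result against standards before annotating.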